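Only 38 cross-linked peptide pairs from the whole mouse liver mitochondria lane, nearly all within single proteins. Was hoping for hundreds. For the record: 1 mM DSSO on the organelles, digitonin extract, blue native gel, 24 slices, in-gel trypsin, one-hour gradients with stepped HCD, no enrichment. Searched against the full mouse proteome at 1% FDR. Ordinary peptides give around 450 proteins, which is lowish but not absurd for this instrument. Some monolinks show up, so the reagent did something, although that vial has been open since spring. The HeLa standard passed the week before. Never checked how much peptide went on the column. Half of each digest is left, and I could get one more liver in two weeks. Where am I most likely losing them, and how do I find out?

Most likely you are losing them at acquisition. Unenriched cross-links are too scarce to be selected often, especially across 24 slices, and links within proteins normally dominate. Low peptide recovery comes next, then hydrolysed DSSO, which monolinks don't exclude.

1. Check the existing data first. Confirm that the search uses DSSO cleavage masses, and repeat it against your identified proteins or MitoCarta. Many spectra with 31.97 Da doublets but few matches suggest a search problem. Few doublets put the loss earlier.
2. Measure a few digests with a fluorescent peptide assay and compare their ion currents with HeLa. Aim for 0.5 to 1 µg per injection. If signal is weak despite adequate loading, rerun HeLa.
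3. Rerun one rich slice with a two-hour gradient, charges 3 to 8 and longer injection times. A clear gain implicates acquisition.
4. Pool the remaining digests and enrich by peptide size exclusion or SCX tips, accepting the loss of slice information. Tips suit a few micrograms better.

For the next liver, dissolve new DSSO in dry DMSO and compare 0.5, 1 and 2 mM in amine-free buffer. Test both vials on BSA beforehand, looking for gel shifts. Cross-linking may also hinder digitonin extraction, so compare pellets with an untreated control, and try 1% SDS if much more protein stays behind. If hundreds of links are the priority, digest about 1 mg of cross-linked mitochondria in solution and enrich that, keeping one gel lane for migration profiles.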